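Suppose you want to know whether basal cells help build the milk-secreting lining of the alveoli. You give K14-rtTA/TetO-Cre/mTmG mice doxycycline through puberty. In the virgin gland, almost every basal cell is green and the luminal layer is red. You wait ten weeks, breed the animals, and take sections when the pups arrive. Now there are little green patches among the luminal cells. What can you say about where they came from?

Begin with mice that have every transgene but have never had doxycycline, and section them when their own first pups arrive. You need them because this driver can fire by itself in luminal cells during pregnancy. A moment of Cre makes a cell green for life. Your ten-week wait offers no protection, since the leak comes afterward. The evidence here is thin and the mechanism unknown, so find out what your own animals do.

For each mouse, count luminal clones per area of epithelium, noting their sizes and the fraction of luminal cells labeled. Take the induced average minus the never-induced average. Background could account for every patch you saw. And don't be persuaded by green basal neighbors. When that whole layer is green, any clone will have them.

What if there is an excess? Your pulse might have caught a few luminal cells, so turn the experiment around. Label nearly all luminal cells using K8-rtTA, with its own uninduced controls, and look for dilution by unlabeled cells, scoring ducts and alveoli separately. Until you have your controls, call those patches probable leak.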